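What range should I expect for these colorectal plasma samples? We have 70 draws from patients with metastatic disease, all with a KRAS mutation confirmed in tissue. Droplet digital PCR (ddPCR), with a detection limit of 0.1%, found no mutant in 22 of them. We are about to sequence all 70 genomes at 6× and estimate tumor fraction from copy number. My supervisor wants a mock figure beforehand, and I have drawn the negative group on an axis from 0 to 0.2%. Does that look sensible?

Extend that axis to tens of percent. Doubling the ddPCR limit gives no ceiling, because the assay sees one locus. Plasma can lack a detectable driver and still carry substantial tumor signal across the genome.

Even truly low samples may read high. The usual estimator, ichorCNA, sometimes levels off near 5% despite 6× depth, low-purity initialization and a normal panel. In many other datasets it drops under 3% or to zero, even with tumor DNA present. Nobody has established why, so find out how yours behaves.

Run healthy plasma excluded from your panel, plus patient plasma independently known to have low burden. You need both, since donors alone can understate the floor. Then correlate ichorCNA with ddPCR within each quartile of positive allele fractions. If estimates flatten while allele fractions keep falling, label that band unquantifiable.

Any of your 22 lying well above the floor is plausibly real. Check its copy number profile against the tissue, neighboring draws and clinical course before deciding which assay to believe.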